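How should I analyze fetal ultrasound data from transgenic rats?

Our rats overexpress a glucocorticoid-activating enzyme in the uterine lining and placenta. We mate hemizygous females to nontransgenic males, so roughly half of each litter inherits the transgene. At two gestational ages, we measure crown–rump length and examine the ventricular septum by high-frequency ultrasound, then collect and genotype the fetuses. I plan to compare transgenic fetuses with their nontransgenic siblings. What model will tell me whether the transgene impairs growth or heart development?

You need another set of pregnancies before any model can answer that. Every fetus you have scanned grew in a transgenic uterus, near transgenic placentas. If that raises glucocorticoid exposure throughout the litter, your controls may be small or delayed too. Siblings could match perfectly while all of them are abnormal.

1. Mate nontransgenic females to nontransgenic males from your colony, alongside a fresh round of your usual cross. Match the dams for age and parity. Cover both gestational ages with the same operator, anesthesia and scanner settings.

2. Label three groups: transgenic fetuses (T), their nontransgenic siblings (S), and fetuses of two nontransgenic parents (C). Do not combine S and C just because their genotypes match.

3. Work out how many dams you need from the litter-to-litter variance in your existing scans. Twelve fetuses from one mother are still one replicate of her uterus.

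4. At each age, fit length ~ cross + genotype + sex + litter_size + (1 | litter). Keep the ages apart, since an early deficit can vanish or reverse.

5. Report T − S for the effect of inheriting the transgene, S − C for the effect shared by the pregnancy, and T − C for the total. Your current plan gives only the first.

6. Have someone read the heart scans without knowing cross or genotype, and plot the findings against weight at collection. An open septum in a small fetus may simply be closing late, so check near term.

7. Look at the confidence interval for S − C. If it excludes any difference you would care about, siblings are adequate for that measurement. If the groups differ, check mating times and litter sizes, then show both references.

The evidence for this concern comes from Dio3 knockout mice on one background, so step 7 is your test of whether it applies. If it does, crossing transgenic males to nontransgenic females will help show whether the mother must carry the transgene.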